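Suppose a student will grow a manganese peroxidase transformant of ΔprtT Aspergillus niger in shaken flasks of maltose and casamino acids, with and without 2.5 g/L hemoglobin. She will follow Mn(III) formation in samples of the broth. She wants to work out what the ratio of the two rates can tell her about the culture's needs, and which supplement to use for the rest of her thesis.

Begin with what the assay records:

Measured rate = enzyme activity + background.

Hemoglobin and hemin can mimic peroxidase, so obtain the background from the untransformed host in each medium and subtract it.

Next, hemoglobin supplies both heme and protein. One ratio cannot separate two inputs, so even a many-fold gain does not demonstrate heme shortage. She needs protein without heme, and the choice matters. In a ΔprtT strain grown this way, albumin reaches only about half of hemoglobin's activity, leaving a gap easily credited to heme. Yet 5 g/L soy protein or 7.5 g/L skim milk closes that gap with no heme at all. Added heme is therefore unnecessary for the gain in that strain.

Because results differ between labs, she should vary both inputs in hers. That gives five conditions: nothing, filtered hemoglobin, soy, 500 mg/L fresh unautoclaved hemin, and soy plus hemin, each in triplicate and assayed on days two and four. The corrected rates rank supplements without revealing a mechanism. She should choose soy if it at least equals hemoglobin, with hemin only for a further gain, and otherwise choose the highest.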